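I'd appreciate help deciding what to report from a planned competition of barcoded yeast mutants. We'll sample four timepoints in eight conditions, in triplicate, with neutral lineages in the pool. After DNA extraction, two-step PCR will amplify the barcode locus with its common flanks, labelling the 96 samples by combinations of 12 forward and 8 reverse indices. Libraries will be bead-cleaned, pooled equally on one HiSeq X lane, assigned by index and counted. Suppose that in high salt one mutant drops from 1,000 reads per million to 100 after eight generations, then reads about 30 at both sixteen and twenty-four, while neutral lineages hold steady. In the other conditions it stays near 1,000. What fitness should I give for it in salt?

Your first interval gives ln(100/1,000)/8, or about −0.29 per generation. At that rate you would expect 10 reads per million at generation sixteen and 1 at twenty-four, so the plateau needs explaining. A lane yields roughly three to four million reads per sample, making 30 per million about 100 reads, too many for counting noise.

The main suspect is index hopping. The HiSeq X uses patterned flow cells and exclusion amplification, where misassignment of roughly a percent, sometimes several, is plausible. Your 12 by 8 scheme uses every combination, so a single swap lands in another valid sample. Each sample shares an index with 18 others, many carrying this mutant near 1,000 per million. About 3% incoming reads would supply your entire plateau, and the shared flanks may add swaps through template switching. Bead cleaning reduces free primers but doesn't eliminate this.

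A salt-tolerant subpopulation could also flatten the curve, but it would have to be about 3% of the lineage and almost exactly neutral. That is less likely, although these counts alone cannot exclude it.

I would report roughly −0.3 per generation relative to neutrals, in natural-log units, from the first eight generations only. Subtracting a background of 30 gives ln(70/970)/8, or about −0.33. Treat the later points as at the detection floor, since fitting all four gives a misleading −0.15. Use unique dual indices, or sequence the salt samples separately, before interpreting the plateau as adaptation.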